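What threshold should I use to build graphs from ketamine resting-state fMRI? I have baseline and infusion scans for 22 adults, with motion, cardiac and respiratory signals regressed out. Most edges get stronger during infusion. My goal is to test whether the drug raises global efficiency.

Drug-related spatial artefacts can survive good physiological regression and look like stronger edges. With ketamine, removing independent component analysis (ICA) noise components can turn mostly increases into mostly decreases, so check this before thresholding. Regress ICA noise, motion and physiology jointly, and compare efficiency with and without ICA. Then add phase-randomised copies of the ICA and physiological regressors to a tissue-plus-motion model. If that reproduces the ICA result, suspect regressor count. Prefer ICA when drug noise is substantial, but show both results, because it can also remove neural signal.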